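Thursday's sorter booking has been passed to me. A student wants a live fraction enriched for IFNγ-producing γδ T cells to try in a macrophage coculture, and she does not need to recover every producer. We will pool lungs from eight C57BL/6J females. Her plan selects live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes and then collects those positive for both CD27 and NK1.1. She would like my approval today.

I'll approve the gates and run the sort as written. NK1.1 becomes misleading in FVB/n mice, where it favors CD27⁻, IL-17-biased cells such as lung Vγ6⁺ cells, and I would want it validated on any untested background. Her mice are C57BL/6J, in which NK1.1 is higher on the CD27⁺, IFNγ-biased cells she wants. The double-positive gate will leave some producers behind, but she can accept that. I'll prepare the usual fluorescence-minus-one controls, check purity after collection and label the tube as enriched for IFNγ-biased cells.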